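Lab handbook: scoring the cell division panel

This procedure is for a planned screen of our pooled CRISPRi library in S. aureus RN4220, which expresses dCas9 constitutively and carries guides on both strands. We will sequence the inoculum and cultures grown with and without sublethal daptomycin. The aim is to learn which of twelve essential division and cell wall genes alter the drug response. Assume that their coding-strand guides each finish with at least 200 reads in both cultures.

1. Look at raw endpoint counts by strand. When an essential gene's coding-strand guides fall below 10 reads in both arms, as happens with many ribosomal genes, its milder template-strand guides need separate scoring. At 200 reads or more, this panel is well clear of that limit, so the usual analysis applies.

2. Normalize each sample for sequencing depth and calculate log2(daptomycin/untreated) for each coding-strand guide. These guides repress strongly, and here they leave enough reads to measure a ratio.

3. Subtract the median intergenic score and use the intergenic spread as the null. Template-strand guides can have phenotypes of their own, which makes them unsuitable controls.

4. Take the median for each gene and check that its guides agree, so that one odd guide cannot create a hit.

5. Confirm positive shifts by colony counts with and without drug, alongside a non-targeting strain, since slow growers may look enriched if the treated pool doubles fewer times.

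6. Report all twelve genes from their coding-strand scores.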